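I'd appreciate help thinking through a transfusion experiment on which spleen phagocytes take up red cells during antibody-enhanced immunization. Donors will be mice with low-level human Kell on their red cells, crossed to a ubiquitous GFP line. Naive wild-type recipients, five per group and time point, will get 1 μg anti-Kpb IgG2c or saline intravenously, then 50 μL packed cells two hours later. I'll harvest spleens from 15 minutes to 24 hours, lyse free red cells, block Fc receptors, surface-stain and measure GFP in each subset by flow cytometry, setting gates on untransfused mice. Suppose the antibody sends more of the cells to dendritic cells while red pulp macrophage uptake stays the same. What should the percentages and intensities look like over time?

A phagocyte turns green by acquiring red cells and fades as it acidifies and digests them. The percentage positive therefore reflects how many cells have recently taken up cargo, and their intensity reflects how much remains undigested.

GFP is foreign, but both groups receive the same amount, it is hidden inside intact cells, and an adaptive response to it would take days. It should not distort this 24-hour comparison.

Expect few positive dendritic cells at 15 minutes, followed by a higher percentage with antibody than with saline, probably clearest within the first several hours. Whole-subset mean intensity should rise too. Intensity among positive cells will rise only if each takes up more cargo, so it may barely change if more cells simply take one red cell each. By 24 hours, the gap may narrow as uptake slows and GFP is digested.

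Red pulp macrophages should become positive above their autofluorescence in both groups, with overlapping percentage and intensity curves throughout. The separation between treatments will appear in the dendritic cells.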